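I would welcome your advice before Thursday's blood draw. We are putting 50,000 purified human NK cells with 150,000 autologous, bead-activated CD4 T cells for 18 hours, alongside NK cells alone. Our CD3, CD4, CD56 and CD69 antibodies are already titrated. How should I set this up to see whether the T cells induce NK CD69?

On Thursday, check NK purity and load those cells with CFSE before plating: use 5 µM for 10–15 minutes at room temperature, then quench and wash. On Friday, read CD69 on every live CFSE-positive singlet in both conditions, verifying CD56 expression.

Do not require CD3 or CD4 negativity. NK cells can take CD3 from their partners and develop faint CD4 staining, so that requirement probably removes the very cells that were stimulated. The overnight loss is uncertain, but you can find yours by trying the negative gate on the labelled population.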